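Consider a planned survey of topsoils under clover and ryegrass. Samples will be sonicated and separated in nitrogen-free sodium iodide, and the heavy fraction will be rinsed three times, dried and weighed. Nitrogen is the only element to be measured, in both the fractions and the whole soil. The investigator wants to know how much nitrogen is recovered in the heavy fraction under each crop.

Routine rinsing has a flaw when carbon is the target: three washes remove about a tenth of topsoil organic carbon, from almost none to a fifth. Carbon budgets therefore call for an assayed reagent and an unwashed fraction, weighed with its salt.

This survey measures only nitrogen, and clean iodide recovers about half to four-fifths of that whether or not the fraction is washed. Multiply nitrogen concentration by fraction mass, divide by starting dry soil mass, and report summed recovery against whole soil. The rinsing should go ahead as planned.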